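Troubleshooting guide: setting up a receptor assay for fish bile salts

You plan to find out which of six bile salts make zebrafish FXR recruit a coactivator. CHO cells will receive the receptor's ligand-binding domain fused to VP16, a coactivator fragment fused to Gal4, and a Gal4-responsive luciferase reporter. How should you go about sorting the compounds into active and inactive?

Light is produced when ligand brings the two hybrids together at the reporter. Although Gal4 handles DNA binding, FXR may still need its partner RXR. In HeLa cells, weaker bile acids give an SRC1 peptide signal only with added RXR, so check for the same risk in your system.

Run vehicle, a strong agonist and your compounds on one plate, with and without unfused RXR, at equal total DNA. Include empty VP16 plus RXR, and compare baselines and fold changes. If FXR-dependent responses emerge, fix the RXR dose and score them as recruitment in the presence of RXR.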